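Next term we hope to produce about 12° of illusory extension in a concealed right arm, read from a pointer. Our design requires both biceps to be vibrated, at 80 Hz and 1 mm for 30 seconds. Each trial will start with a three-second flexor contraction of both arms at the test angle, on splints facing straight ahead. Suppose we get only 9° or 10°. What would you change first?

Slack spindles left by earlier movements are the usual suspect, but your opening contraction already standardises that history.

What catches my eye is that the limb you aren't asking about shares both the direction and the stimulation of the one you are. Where perception rests partly on an imbalance between two sides, treating them equally takes away some of the evidence that either has moved.

That is probably why vibrating the left biceps weakens the right arm's illusion when the forearms are parallel. Reporting with a pointer doesn't prevent it. Expect to lose roughly a fifth, or 2–3°, which would cover your shortfall and could send you adjusting a stimulus that is already adequate.

Since both vibrators must stay on, change the left splint. Swing it outward by about 90°, leaving its elevation alone, and the loss should shrink to around half a degree. Use the full rotation, because nobody knows how much misalignment is enough. To confirm the gain, test both splint positions with the left vibrator on and off, at least three times each in random order. Wait for baseline judgements to return, since most of an illusion can linger 30 seconds after switching off. Finally, have participants judge the vibrated left arm in each position, to make sure that moving the splint hasn't weakened the stimulus your design requires.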